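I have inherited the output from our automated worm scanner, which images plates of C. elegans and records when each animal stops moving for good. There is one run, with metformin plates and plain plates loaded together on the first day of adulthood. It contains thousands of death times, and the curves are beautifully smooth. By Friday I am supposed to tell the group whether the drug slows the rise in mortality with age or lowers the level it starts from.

Above all, I need to book another run with newly grown worms and newly poured plates. Thousands of deaths will give me tiny error bars, but those bars contain no run-to-run variation, even if I bootstrap by plate.

It is tempting to fit Gompertz, a·exp(bt), and trust the significant term. Yet the log hazard ratio is Δlog(a) + Δb·t, so for a given benefit, raising one term pushes the other down. If loading happened to harm some treated worms early, I could see convincing "slower aging" that never returns.

On Friday, then, I will show Kaplan–Meier curves and the Cox hazard ratio, timed from first exposure. I will list a and ln(2)/b side by side with intervals and leave the drug unclassified.

Once each run has its own fit, I will divide the difference between their Δb estimates by √(SE₁² + SE₂²) to get z, and treat Δlog(a) likewise. A label requires effects that agree in direction and size, and matching hazard ratios won't suffice. I only know of sparse mouse evidence for this instability, so the repeat is also my check on worms.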